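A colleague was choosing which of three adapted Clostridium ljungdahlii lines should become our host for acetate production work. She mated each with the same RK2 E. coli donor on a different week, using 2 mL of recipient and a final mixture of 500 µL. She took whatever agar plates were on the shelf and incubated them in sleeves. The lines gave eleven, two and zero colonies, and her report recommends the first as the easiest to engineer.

The ranking may reflect the plates as much as the lines. Water strongly affects these matings, probably because dry agar absorbs liquid and brings donor and recipient together. Her large volume and closed sleeves kept the cells wet, while uncontrolled plate age could have favoured one week. With only a few transfers per million recipients, such small cultures also leave the counts vulnerable to chance.

Before choosing a host, she should dry one batch of rich, antibiotic-free 1.5% agar plates, inverted and unsealed, for two days at 37 °C, then equilibrate them anaerobically. Each mating needs about 40 mL of recipient at OD600 0.2–0.3 and 40 mL of donor, washed and concentrated so the combined volume is near 100 µL. She should spread this and incubate anaerobically without sleeves for 12–20 hours at 37 °C, allowing it to dry entirely.

All three lines should be run together in triplicate and ranked by transconjugants per recipient. The benefit of drying is not established across strains, so matched fresh plates would show how much it matters for hers.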